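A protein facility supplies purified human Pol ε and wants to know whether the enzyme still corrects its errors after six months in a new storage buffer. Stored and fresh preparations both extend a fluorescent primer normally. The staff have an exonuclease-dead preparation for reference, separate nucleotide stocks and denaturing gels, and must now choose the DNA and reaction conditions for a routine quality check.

Proofreading can be assessed by withholding the nucleotide complementary to a base that occurs once in the copied region. The choice of base matters most: use A, G or T, omitting dTTP, dCTP or dATP respectively.

Template C seems equivalent, but could let a defective batch pass. Without dGTP, and with the other dNTPs at 200 µM, intact human Pol ε crosses C about as readily as exonuclease-dead enzyme, mainly by inserting A. Changing the neighbouring bases helps little.

Match the preparations by polymerase activity with all four dNTPs. Then supply the three permitted nucleotides at 200 µM each, since physiological concentrations can hide the proofreading difference. Include a several-hundredfold excess of primer-template so that released enzyme rarely revisits stalled products. Sample every minute for four minutes at 37 °C and calculate percent bypass as 100 × full-length / (full-length + stalled), excluding unextended primer. Average the values if products accumulate, primer remains plentiful and the percentage is steady. A shift toward the exonuclease-dead value suggests lost proofreading.

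The evidence covers few sequences, and laboratories report mixed results. Confirm that your template separates fresh from exonuclease-dead enzyme before judging stored batches.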